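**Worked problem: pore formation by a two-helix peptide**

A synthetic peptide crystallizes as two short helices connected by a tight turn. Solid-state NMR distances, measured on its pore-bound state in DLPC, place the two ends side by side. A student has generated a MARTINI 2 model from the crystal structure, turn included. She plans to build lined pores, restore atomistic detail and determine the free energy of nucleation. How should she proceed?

Match the secondary structure to the pore-bound state, which here means retaining the turn. A copied turn causes trouble when experiments indicate spanning helices, because it admits long-lived U shapes that can raise the calculated cost by tens of kJ/mol. Here, NMR shows that the peptide really is folded back within pores. Forcing one continuous helix would prepare the wrong state.

The student therefore keeps her model and adsorbs the peptides on one leaflet. She pulls ξ, the smoothed fraction of transmembrane cylinder slices holding water or phosphates, to 0.7 over 50 ns and waits 5 µs. Once peptides line the defect, she advances to 1 in 0.1 increments of 500 ns each. Windows are equilibrated for 500 ns, backmapped and sampled for 50 ns. Weighted histogram analysis of the final 40 ns gives the profile. Three replicas and a bare bilayer complete the calculation.

Because such preparations have had mixed success across laboratories, she should verify that her simulated peptides reproduce the NMR distances before and after conversion.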